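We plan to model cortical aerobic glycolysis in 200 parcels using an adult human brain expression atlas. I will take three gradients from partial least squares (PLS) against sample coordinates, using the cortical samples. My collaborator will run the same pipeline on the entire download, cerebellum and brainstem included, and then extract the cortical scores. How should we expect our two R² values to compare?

Your pipelines differ in how much of the system the model sees before it is applied to one part. Very dissimilar samples look like a nuisance, but when a fit is guided by position, their differences can point it along trends that are faint within any one region. Cortex probably holds just such faint stretches of axes running through the brain.

So expect your collaborator's R² to be higher, even though only cortex is being explained. Your version is likely to undersell the link between expression and glycolysis. Expect the gradients themselves to differ appreciably as well. I wouldn't promise a margin, because the advantage is known from one atlas and may partly come from having more samples.

Make the whole-brain fit your main analysis, with cortex selected only when the scores go onto the surface. Check that donor correction is done across structures together, because normalizing each separately erases the useful differences. Average scores and glycolysis in the same 200 parcels, and enter all three gradients in one regression. Keep your cortical fit as the control, and bootstrap the difference in R² to measure what the noncortical samples add.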